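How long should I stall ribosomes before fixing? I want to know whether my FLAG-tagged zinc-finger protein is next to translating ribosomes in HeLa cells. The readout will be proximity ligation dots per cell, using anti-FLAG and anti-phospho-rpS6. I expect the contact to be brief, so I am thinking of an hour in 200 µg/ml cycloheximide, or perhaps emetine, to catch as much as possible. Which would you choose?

I would choose neither. Both can reduce the very signal you hope to catch. For the RNA-binding protein SDOS in HeLa cells, emetine lowers the signal with phospho-rpS6, and your cycloheximide regimen cuts it sharply for the overexpressed GFP fusion. Nobody can promise that your protein behaves the same way, so build the check into your slide.

1. Fix some cells with no inhibitor at all. These are your reference, and the assay can work without a drug.
2. Include a tag-only background control, so you know how many dots mean nothing.
3. If you want stabilization, give a parallel set 100 µg/ml cycloheximide for 15 minutes. This leaves the SDOS signal intact, although it isn't known to increase it. It is a working condition rather than an optimum, and whether the lower dose or the shorter time matters more is unknown.
4. Stain and image everything alike, and compare dots per cell between treated and drug-free cells.
5. To ask whether the contact depends on translation, add one separate well with the hour-long cycloheximide treatment and another with puromycin, which takes translating ribosomes apart.
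6. For each of those treatments, measure your protein and phospho-rpS6, and run a sucrose gradient to see whether your protein leaves the ribosomal fractions. Do this before describing fewer dots as release. Prolonged stalling might dislodge the protein, but it might instead make either antibody's target scarcer or harder to reach. The cause is unsettled.

Don't let a phospho-eIF2α blot stand in for step 4. Emetine and strong cycloheximide induce that stress marker and the mild treatment does not, but it isn't known to predict dot loss reliably.

If the 15-minute wells match your drug-free wells, use that condition. If they come out lower, leave the drug out.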